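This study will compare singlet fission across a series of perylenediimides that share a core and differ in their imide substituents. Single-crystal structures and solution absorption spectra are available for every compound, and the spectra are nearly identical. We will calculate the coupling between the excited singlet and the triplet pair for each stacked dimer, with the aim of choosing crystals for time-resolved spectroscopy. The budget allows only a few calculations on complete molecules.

Near-identical spectra arise because the substituents attach at nodes of the frontier orbitals. In a crystal, however, a chain lying over the adjacent π core can shift the coupling in either direction, by up to about twofold. Hydrogen and methyl caps both omit this contact and may misorder the series.

We will therefore examine every dimer intact, paying particular attention to long-axis slips of about 2.7–3.2 Å combined with short-axis slips near 0.4 Å. Contacting chains will be retained through the atoms involved, and never cut shorter than ethyl. Crystal conformations, slips and spacing will be preserved. Dimers without contacts may take hydrogen caps for approximate couplings.

All couplings will include charge-transfer mixing and cover both exciton combinations. Because support for ethyl is narrow and purely computational, the complete-molecule budget will go to checking each contacting dimer's coupling at one inexpensive level. Branched and aryl substituents will receive their own checks. Caps that fail will be extended and retested. Crystals will be reported as tied unless their separation clearly exceeds the residual truncation error.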